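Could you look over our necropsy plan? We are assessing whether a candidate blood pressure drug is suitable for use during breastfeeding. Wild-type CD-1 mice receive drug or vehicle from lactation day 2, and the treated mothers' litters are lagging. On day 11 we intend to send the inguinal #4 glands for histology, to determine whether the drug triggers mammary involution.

Submit thoracic #3 as well as #4 from every mother, including shrunken glands, in separate cassettes. The #3 pair can involute while #4 markers stay normal, so your plan could wrongly clear the drug. At each position, compare treated and vehicle dams for alveolar loss, increased pSTAT3 and cleaved caspase-3, and decreased pSTAT5, with the dam as the replicate. This mismatch rests on limited evidence from mutant mice and may not occur with your compound. Reading both positions in full is how you find out.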